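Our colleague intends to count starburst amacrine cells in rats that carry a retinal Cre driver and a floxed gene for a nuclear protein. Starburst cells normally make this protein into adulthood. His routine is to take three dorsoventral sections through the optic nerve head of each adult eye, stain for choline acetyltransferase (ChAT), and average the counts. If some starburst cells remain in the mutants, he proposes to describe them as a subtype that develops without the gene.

The routine can reveal a large loss, but it cannot support the proposed subtype. ChAT staining does not show whether a surviving cell has lost the nuclear protein, and adding that second stain is the most important revision.

A Cre driver can delete completely in one part of a tissue and incompletely in the rest. In mice with floxed Nfia, Rx-cre leaves large portions of nasal retina without NFIA, while scattered cells elsewhere retain it. The AII amacrine cells found in the partly depleted regions might pass for a resistant subtype, yet all of them contain NFIA, and they probably escaped recombination. The nasal bias comes from one mouse colony and cannot be assumed for his rat driver. He can examine his own animals as follows.

First, he should mark the nasal side during dissection and prepare wholemounts from mutants and littermates.

Second, he should co-stain for ChAT and the nuclear protein, making sure that control starburst cells show both at the age he is using.

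Third, he should measure double-positive density in nasal, dorsal and ventral fields, adding temporal fields since his sections miss those too. Each mutant density is divided by the control density from that region.

Fourth, he should compare the ratios. Higher dorsal and ventral values than nasal ones would mean that his sections bypass better-deleted tissue. The first thing to try then is a separate count of that region, in wholemounts or nasotemporal sections, against controls at the same position. Fields must be selected for missing protein, because selecting for missing cells would guarantee an apparent loss. It is not established that this improves on a pooled count. With uniform deletion, his usual matched plane will do.

Finally, he should report positive and negative survivors separately. Positive cells still make the protein, and negative cells could have lost it after forming, just as mouse AII cells persist after late Nfia deletion. We recommend proceeding with the double stain and removing the subtype claim from the plan.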